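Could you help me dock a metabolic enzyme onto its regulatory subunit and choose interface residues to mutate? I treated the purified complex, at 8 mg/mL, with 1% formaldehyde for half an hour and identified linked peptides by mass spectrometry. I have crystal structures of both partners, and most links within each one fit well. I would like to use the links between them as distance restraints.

Docking now could send you mutating an interface that exists only in aggregates. Purified complexes can clump within 10 minutes in 1% formaldehyde while most links still look plausible. First, remake the sample with fresh BS³ in amine-free buffer near pH 7.4, using 1 mM for 30 minutes and a quench of 20-50 mM Tris, pH 8. That usually preserves shape, though the evidence spans few proteins. Next, verify that background-subtracted X-ray scattering below about 0.5 nm⁻¹ has not risen above the untreated complex's. Then dock using the new links, with Cα distances capped near 30 Å, and pick your mutations.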